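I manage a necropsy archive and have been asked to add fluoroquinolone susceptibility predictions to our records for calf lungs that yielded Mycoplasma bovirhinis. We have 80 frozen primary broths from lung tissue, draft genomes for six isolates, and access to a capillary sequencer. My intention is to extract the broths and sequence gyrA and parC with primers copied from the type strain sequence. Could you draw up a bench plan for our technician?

The most important change is to plan for three genes. Many field isolates, including most of those examined in Japan, have a divergent homolog called parC′, generally together with parC. Around half of the isolates with a ParC-type substitution may have it only in parC′. Your primers would return good wild-type parC sequence from them, and the wrong prediction would enter the archive unnoticed.

1. Query the six drafts with ParC in tblastn, using genetic code 4, and set aside the GyrA hits. Expect at least 95% protein identity within a ParC type and roughly 75% between types. If parC′ does not appear, sequence an isolate that has a high minimum inhibitory concentration (MIC) despite normal or unamplifiable parC.

2. Make separate primer pairs for gyrA, parC and parC′, giving 450–550 bp products. Cover codons 70–90 of GyrA and 67–87 of each ParC, numbered as in E. coli. These stretches are conserved, so anchor the 3′ ends at differences on either side. Sequence products from a carrier of both homologs to show that each pair is specific.

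3. Clone and identify isolates before extracting DNA. Primary broths can hold several strains or species, and parC′ primers can also amplify M. verecundum.

4. Put each clone through all three reactions. Accept one missing homolog if the controls work, but record the test as invalid if both fail.

5. Enter "low susceptibility predicted" for a GyrA Ser83 substitution accompanied by a Ser80 substitution in either or both homologs. Enter "higher susceptibility predicted" only when each homolog present is wild type. Send anything else for an MIC. GyrA changes alone are too common to sort the isolates.

6. Measure agar enrofloxacin MICs on a subset that includes parC′-only mutants and predicted susceptible clones. Allow for some overlap around 2–4 µg/mL, and investigate unexpectedly high values for an overlooked copy.

Note in the records that clinical breakpoints are not established, and that the evidence for parC′ is an association from one country.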